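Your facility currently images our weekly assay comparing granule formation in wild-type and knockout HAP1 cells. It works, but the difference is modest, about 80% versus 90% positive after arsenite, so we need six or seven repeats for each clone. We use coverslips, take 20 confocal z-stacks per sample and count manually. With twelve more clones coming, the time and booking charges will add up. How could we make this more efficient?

I'd first find a gentler arsenite condition, then move the assay to 96-well plates with automated imaging and counting. At 80% versus 90% you are near the ceiling, which may be compressing the difference, and a larger effect would cut the number of repeats.

Run one pilot with wild-type and your best characterised knockout at 0, 50, 100, 200 and 500 µM, fixing at 30 and 60 minutes. Look for a condition where the less responsive line is about 30 to 50% positive, and confirm it on another day, because intermediate doses can be more variable. Then lock it in before testing new clones.

Use optical-bottom plates, starting at around 10,000 cells per well the day before. Poly-D-lysine helps HAP1 cells survive washing. Twelve clones plus wild-type and your reference knockout, each with three stressed wells and one unstressed, fit in the inner 60 wells. Vary their positions between runs.

Single-plane widefield or spinning-disk images at 40x are usually enough. Take six to nine fields per well, aiming for at least 500 cells, and use CellProfiler or the imager's software to report percent positive plus granule number and area per cell. Those continuous measures may separate the lines even if the percentages don't. Validate the pipeline against a few of your manually counted samples, then keep its settings fixed.

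Plan on three or four independent runs, adjusting that number from the pilot's variability, and compare each clone with wild-type on the same plate. Separate days are your replicates, so extra cells won't substitute for them.

If a plate imager isn't available, keep the coverslips and use widefield tile scans with automated counting. You can test that shortcut now by analysing single planes from your existing stacks. Reserve confocal for representative images or very small granules.

Finally, check ploidy before starting. HAP1 cells readily become diploid, and the resulting size change can masquerade as a difference in granules per cell.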